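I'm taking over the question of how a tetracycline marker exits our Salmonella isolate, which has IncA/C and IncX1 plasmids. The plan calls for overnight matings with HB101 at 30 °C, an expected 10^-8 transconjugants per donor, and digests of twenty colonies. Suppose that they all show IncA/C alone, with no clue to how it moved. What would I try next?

I would have sampled an improbable event twenty times in the same host. Rare transfers can leave several kinds of product, and a host may show only some. A lone IncA/C could tempt me to claim weak self-transfer, although IncX1 might have helped and then been lost.

Another recipient, even another recA⁻ E. coli, can give different products. Labs disagree on this and there's no explanation, so I'd check it before picking more HB101 colonies. I'd share four donor cultures among HB101, DH5α and a counterselectable non-K-12 strain, typing 25 colonies each.

Each product would then go by transformation into one plasmid-free host, for re-mating into a common recipient and its original one. A surge in transfer would implicate an earlier rearrangement. If nothing moved, I'd record the detection limit and test IncX1 as the helper.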